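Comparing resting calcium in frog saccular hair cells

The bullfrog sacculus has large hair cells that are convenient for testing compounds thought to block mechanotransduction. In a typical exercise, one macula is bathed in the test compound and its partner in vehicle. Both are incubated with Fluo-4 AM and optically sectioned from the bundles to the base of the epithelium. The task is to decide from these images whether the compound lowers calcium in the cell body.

The answer depends heavily on where the measuring box sits. In AM-loaded hair cells, the upper soma can contain bright puncta, apparently dye sequestered in organelles, that do not fade when transduction ceases. An apical or whole-cell outline can therefore make an effective blocker look weak. The observed treated/control ratio is f + (1 − f)r, where f is the trapped share of control signal and r is the cytosolic ratio.

Begin with unsaturated stacks viewed along the cell axis, and plot intensity from apex to base for several cells in each condition. Measure between the middle of the soma and a line just inside its base. Where puncta extend past the middle, move the upper boundary down by one rule for all groups. Omit extruding or splayed cells, and normalize mean intensity to the vehicle-treated partner.

In chick cochlea, losing transduction roughly halves basal fluorescence. Neither that size nor the boundary is assured in frog, so the profiles are essential, and a macula with broken tip links is a useful positive control.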